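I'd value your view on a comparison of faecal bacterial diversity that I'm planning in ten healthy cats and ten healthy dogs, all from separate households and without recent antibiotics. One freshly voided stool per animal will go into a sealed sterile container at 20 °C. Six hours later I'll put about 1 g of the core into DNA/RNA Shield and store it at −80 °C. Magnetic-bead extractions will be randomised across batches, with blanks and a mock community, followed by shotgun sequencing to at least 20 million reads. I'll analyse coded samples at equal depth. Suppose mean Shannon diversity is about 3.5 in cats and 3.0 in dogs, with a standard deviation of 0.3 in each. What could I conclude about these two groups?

Stool collection and sequencing methods were largely developed on human faeces. They rely on a dense community whose DNA composition changes slowly, an interior protected from air, and reasonably even lysis. Formed stools from healthy cats and dogs broadly share these properties, and sampling the core limits contributions from litter, soil and the exposed surface.

The six-hour wait could nevertheless allow facultative organisms such as E. coli to multiply while strict anaerobes die. To explain the result, this would have to shift Shannon diversity by about 0.5 more in one species than in the other. With natural logarithms, that is the difference between about 33 and 20 equally abundant taxa, which would require a major bloom or loss. This is unlikely in six hours at 20 °C. Growth is slow, the core stays largely anoxic, and recently dead cells still supply DNA. Both groups also wait equally long, so any differential drift should be much smaller than the observed gap.

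Reference databases might also cover feline and canine bacteria unequally. That matters most for counts of rare species, whereas Shannon diversity depends mainly on the commoner taxa, many of which these hosts share. Similar classified-read fractions in the two groups would be adequate reassurance.

The standard error of the difference is 0.3 × √(2/10), or about 0.13. This gives t ≈ 3.7 on 18 degrees of freedom, p ≈ 0.002, and a 95% confidence interval of about 0.2 to 0.8. The reasonable conclusion is that these cats have higher average faecal bacterial Shannon diversity than these dogs, and that the holding time is unlikely to explain it. The finding describes the animals with their usual diets and living conditions, without isolating host species as the cause or implying better gut health in cats.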